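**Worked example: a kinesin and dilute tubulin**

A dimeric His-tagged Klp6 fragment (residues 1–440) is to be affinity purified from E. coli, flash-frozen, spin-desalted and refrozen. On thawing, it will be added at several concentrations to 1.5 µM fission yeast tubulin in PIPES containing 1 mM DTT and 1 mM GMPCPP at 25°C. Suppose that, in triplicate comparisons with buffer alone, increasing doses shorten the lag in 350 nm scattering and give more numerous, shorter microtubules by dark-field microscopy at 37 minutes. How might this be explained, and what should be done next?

Consider what the tubulin experiences. At 1.5 µM, small oligomers tend to fall apart before they become stable enough to grow, even with GMPCPP, which produces the lag. Klp6 arrives with two tubulin-binding heads and no added ATP, so it probably stays bound for long periods. It can hold neighbouring subunits together or favour their assembly-competent shape, letting more oligomers survive. More microtubules then share a limited tubulin pool, and each ends up shorter.

Before that, Klp6 has twice been concentrated between growing ice crystals, and some may have aggregated into surfaces that gather tubulin. Such seeds would also increase with dose. To explain the result, however, they would have to organise tubulin into proper lattices while the probably much larger soluble fraction did little. Flash-freezing is usually well tolerated by kinesin fragments, and the intact dimer already has a ready mechanism, so I think this is the less likely explanation.

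Could Klp6 instead be shortening or bundling microtubules during the 37 minutes? Removing subunits from ends would not readily explain either the earlier assembly or the greater number, and sustained depolymerase activity would normally need ATP. Bundling could increase scattering, but would reduce the number of separate objects in dark field.

The best reading is that Klp6 promotes nucleation, or stabilises early nuclei, under these conditions. Next, vary tubulin concentration with and without Klp6, count microtubules at early times, and measure their growth rates and pelleted polymer mass. I would expect more microtubules from the outset, with shorter final lengths and no loss of total polymer. Use freshly thawed, hard-spun Klp6 at matched soluble concentration, with a Klp6-only scattering blank, which also checks cheaply for large aggregates. Then repeat with ATP, and with GTP replacing GMPCPP at a suitable tubulin concentration, to learn whether a cycling motor also nucleates dynamic microtubules, as it would need to in a cell.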